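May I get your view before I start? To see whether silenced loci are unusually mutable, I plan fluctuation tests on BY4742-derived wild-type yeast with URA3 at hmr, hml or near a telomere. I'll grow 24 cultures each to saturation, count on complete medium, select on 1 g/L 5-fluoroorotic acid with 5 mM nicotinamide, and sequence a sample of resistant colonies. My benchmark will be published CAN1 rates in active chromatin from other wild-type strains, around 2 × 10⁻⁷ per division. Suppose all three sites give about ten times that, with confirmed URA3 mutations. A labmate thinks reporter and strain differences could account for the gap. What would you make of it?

I start with how much the mismatched benchmark could contribute. Reporters differ in how many mutations give a selectable phenotype, but URA3, at about 0.8 kb, is a smaller target than CAN1, at about 1.8 kb, and normally gives a similar or lower rate. That difference works against your result. Ordinary wild-type backgrounds and laboratory methods might differ by roughly two- or threefold, well short of explaining 2 × 10⁻⁶ per division.

Then I think about what the plates do. Silenced URA3 would allow nonmutant cells to survive 5-fluoroorotic acid, but nicotinamide inhibits Sir2 and removes that escape, and your sequencing confirms real mutations. Nicotinamide also inhibits Hst3 and Hst4, which help maintain genome stability, while fluorinated pyrimidines disturb nucleotide metabolism. Cells might divide once or twice before URA3 is expressed, so some mutations could arise on the plate, and sequencing wouldn't distinguish them.

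How large would that need to be? Those few divisions would have to be mutagenic by tens of times or more, with the new mutants escaping before accumulated Ura3 killed them. I can imagine some inflation, but doubt it would supply the whole gap, as the cultures themselves grow without either compound. It would also produce unusually even, Poisson-like counts, whereas mutations arising during culture give a broad distribution with jackpots. You can check that in the data you already plan to collect.

I would read the result as a real elevation at these silenced loci, which reporter and strain differences are unlikely to explain away. I would treat tenfold as approximate, and include URA3 at an active site in your own background on the same plates to get a firmer figure. Showing that silencing itself causes the elevation, as opposed to other features of these locations such as late replication, would take a comparison at the same sites with silencing removed, for example by deleting SIR3.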